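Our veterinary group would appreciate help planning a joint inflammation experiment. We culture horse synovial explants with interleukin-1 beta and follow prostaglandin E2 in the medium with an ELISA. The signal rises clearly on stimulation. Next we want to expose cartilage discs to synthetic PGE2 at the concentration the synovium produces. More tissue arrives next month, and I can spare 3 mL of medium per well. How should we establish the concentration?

Have a lipidomics facility measure it by liquid chromatography with tandem mass spectrometry (LC-MS/MS) against deuterated PGE2, and dose from that result. Synovium contains macrophages, whose activated secretions can give notably higher readings by ELISA. The suspected cause is antibody binding to other cyclooxygenase products. You cannot rule this out with parallel dilution curves, recovered spikes or a COX2 inhibitor, since the related lipids can behave just as PGE2 does in those checks.

On collection day, clear the medium of cells and debris, divide it between tubes for the two assays, and snap-freeze immediately. Send unused medium and samples with known PGE2 additions as controls.

Ask the facility to put 2 ng of PGE2-d4 into each 1 mL sample first, which corrects for extraction losses. They should extract with acidified isopropanol and hexane, follow with more hexane, and end with chloroform and methanol. The organic layers are then pooled, evaporated and dissolved in 100 µL methanol.

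Specify C18 separation with negative-mode detection at m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Insist on distinct peaks for authentic PGD2 and PGE2, because that transition cannot tell them apart. Each accepted peak needs at least seven points and a signal at least five times the noise.

Standards run in the same batch convert the PGE2/PGE2-d4 area ratio into mass. Your cartilage dose is then nM = 2.84 × nanograms ÷ original sample volume in mL.

Results elsewhere are mixed, and horse synovium may show little gap. Find out by dividing each ELISA result by its LC-MS/MS partner. Ratios close to one support your kit for this tissue and stimulus alone.

Should the facility fall through, describe the ELISA value as immunoreactive prostaglandins, a probable upper estimate of PGE2. Treat the discs with descending threefold doses spanning a hundredfold range, and make no claim to have matched the synovium.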